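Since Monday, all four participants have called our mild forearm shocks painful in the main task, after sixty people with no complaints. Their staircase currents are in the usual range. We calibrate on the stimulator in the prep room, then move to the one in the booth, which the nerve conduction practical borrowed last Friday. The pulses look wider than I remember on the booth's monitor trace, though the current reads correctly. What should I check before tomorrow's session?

My best bet is that the practical left the booth stimulator on a longer pulse width. The same current then delivers more charge and feels stronger, while the prep room staircases stay normal.

Before tomorrow, check these in order:

- Compare pulse width on both units with your protocol and restore it. If the trigger signal sets the duration, check that too.
- Compare pulse count, frequency, polarity and monophasic or biphasic mode, since any could have been changed.
- Confirm that your usual leads and electrodes came back, if the booth has its own. Smaller contacts feel sharper.
- Fire both units from your scripts into a dummy load of about 1 kΩ, and compare width and amplitude on an oscilloscope with a suitably rated probe.

Once they match, try both on yourself with the same electrodes, working up from a low current. If they still differ, have the booth unit inspected and use the prep room one throughout. Ideally, calibrate on the task stimulator from now on, and tape a photo of the correct settings to it.

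Record the current settings before changing anything. Flag the four participants' data, and tell the study lead, as unexpectedly painful shocks may need reporting to your ethics committee.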